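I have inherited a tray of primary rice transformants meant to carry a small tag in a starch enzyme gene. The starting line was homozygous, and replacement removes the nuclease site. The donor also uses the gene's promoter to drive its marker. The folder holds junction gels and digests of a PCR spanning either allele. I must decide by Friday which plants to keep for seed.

I will keep the fully resistant plants with any junction first, oversized bands included, once I see that the starting-line control cuts completely. Losing both sites probably means the nuclease worked hard and early, which favours heritable replacement. Extra junction length could just be end joining on one side. The half-cut plants with perfect bands tempt me, but this donor can build that junction itself and land elsewhere, and leaf changes may miss the germline. They get leftover pots. Support for this ranking is slim, so I will check each selfed family for replacement homozygotes.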